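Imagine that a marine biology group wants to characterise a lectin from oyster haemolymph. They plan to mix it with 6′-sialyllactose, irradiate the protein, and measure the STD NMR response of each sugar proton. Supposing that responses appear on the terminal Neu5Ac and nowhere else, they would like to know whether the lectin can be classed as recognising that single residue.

Begin with what is measured. For proton i, the response is S(i) = (I_off − I_on)/I_off. With fast exchange and excess ligand, this is approximately

S(i) = T(i) × P/(Kd + L),

where P is the concentration of sites, L is the ligand concentration, and T(i) gathers the effects of proximity, relaxation, exchange and saturation time.

All protons in the glycan share the factor P/(Kd + L). Dividing one response by another cancels it, so the pattern across residues reflects T. Whether Neu5Ac suffices depends instead on the Kd of Neu5Ac alone, which appears nowhere in the parent's equation.

This gap has real consequences for New Jersey polyomavirus VP1. Galactose in 3′-sialyllactose is invisible by STD, for reasons still unclear, while furnishing just under a third of the buried surface. The Neu5Ac methyl glycoside yields no sign of binding at 2 mM. An oyster lectin may differ, so use conditions that suit VP1 as the starting point for testing it.

First, measure the fragment. Combine 27 µM protein with 2 mM 2-O-methyl-α-Neu5Ac and apply 2 s of saturation. The methyl group preserves the α configuration found in the glycan. This is the decisive sample, since its signal depends on the fragment's own Kd.

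Second, note that S also vanishes if active P is zero. Validate an empty spectrum by adding 6′-sialyllactose to the same tube.

Third, vary the linkage. Mix the 6′ and 3′ isomers, 1 mM of each, with fresh protein, and identify them through Neu5Ac equatorial H3. Because one can crowd out the other, remeasure a missing isomer on its own.

Fourth, limit the inference. A large but finite Kd can push S into the noise, so a blank means only that binding is undetectable at that concentration. Nor does it identify the smallest ligand.

Finally, class the lectin as needing only Neu5Ac if the glycoside binds, or if both isomers bind and a structure confines the contacts to Neu5Ac. In every other case, retain galactose and the α2,6 linkage.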